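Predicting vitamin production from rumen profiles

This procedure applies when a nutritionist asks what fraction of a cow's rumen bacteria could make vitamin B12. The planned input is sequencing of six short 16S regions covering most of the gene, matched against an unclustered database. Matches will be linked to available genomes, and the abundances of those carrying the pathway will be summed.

The usual approach borrows the genome of each best hit, although that hit is often tied with entries whose genomes may differ. Six regions greatly reduce ties, yet such a panel makes only about 40% of unclustered Greengenes entries unique.

1. Expand references with up to three ambiguous bases, discard those with more, and deduplicate, so that you compare definite, distinct sequences.
2. Simulate PCR with your primers, allowing two mismatches each at most. Retain only sequenced bases, because unread differences separate nothing.
3. Group identical signatures and count singletons, adding regions successively. Plan from this number, since it shows how often your design can point to one entry.
4. Assign sample reads by primer, match them and fit abundances jointly, so every region constrains the answer.
5. Report each group's effective number of candidates, the exponential of Shannon entropy, to keep ties visible.
6. Look up the pathway for all candidates, because the reads favour none of them. Give the nutritionist three totals: groups whose members all carry it, groups whose members all lack it, and unresolved groups.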